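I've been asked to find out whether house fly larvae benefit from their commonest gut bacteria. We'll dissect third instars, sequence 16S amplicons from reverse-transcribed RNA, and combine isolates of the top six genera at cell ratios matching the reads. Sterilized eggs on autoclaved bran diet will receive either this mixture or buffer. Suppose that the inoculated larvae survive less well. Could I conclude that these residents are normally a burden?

That claim depends on my mixture resembling the real population, and I'd be building it from a measurement that blends two things, how many members there are and how much each contains. Reading such a product as number alone inflates whoever carries the most per head.

For me, the hidden multiplier is ribosomes per cell, which changes with taxon and growth state. One genus could take far more of the inoculum than it holds in the gut, or be ranked first when it isn't the most numerous. I could then call the residents a burden when the burden came from my recipe.

In onion maggots, RNA-based proportions can make strains worse than no bacteria, though DNA-based proportions of those strains support the host. That evidence is limited, the mechanism is unsettled, and other labs don't uniformly agree. I can only suspect it in house flies, but that is enough to block the conclusion.

I'll choose members and shares from DNA, and sequence RNA from the same pools to compare rankings at equal depth. I'll also add a natural-community treatment. Then I'll test the same six strains in both sets of proportions at one total dose, recording survival and weight per dish and culturing survivors' guts. If the RNA recipe is the problem, larvae on it should do poorly while those on the DNA recipe come closer to the natural-community group.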